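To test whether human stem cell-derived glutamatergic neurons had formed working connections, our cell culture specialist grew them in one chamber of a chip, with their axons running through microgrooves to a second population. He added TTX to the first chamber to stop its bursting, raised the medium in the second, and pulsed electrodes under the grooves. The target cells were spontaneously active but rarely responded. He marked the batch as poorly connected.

The stimulated axon segments lie in grooves that open onto the TTX bath. Even against a counterflow, the drug may reach them and prevent spikes, while the target cells keep firing normally. The batch may therefore be well connected.

Retest with CPP and CNQX, 50 µM each, replacing TTX in the first chamber. They block excitatory synapses and spare conduction. Keep the target medium about 2 mm higher, wait 20 minutes, and compare with a drug-free recording. Judge connectivity once the first chamber's evoked bursts are gone and you have checked whether target responses persist.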